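A dose of tunicamycin that ordinary mice survive can kill apparently healthy eIF2α mutants carrying a replacement gene. The drug stresses protein folding, and the replacement probably makes enough protein for development but too little for emergencies. More generally, observations made under easy conditions can miss what hardship reveals.

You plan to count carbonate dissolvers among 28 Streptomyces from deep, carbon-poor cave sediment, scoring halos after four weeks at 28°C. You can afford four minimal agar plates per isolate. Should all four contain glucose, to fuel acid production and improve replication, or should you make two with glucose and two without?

The first option repeats one comfortable condition, so whatever comfort hides stays hidden four times.

| Part | Mice | Streptomyces |
|---|---|---|
| Easy condition | No drug | Added sugar |
| Omitted challenge | Folding stress | Scarce carbon |
| False verdict | Fully rescued | Cannot dissolve |

Expect that option to undercount. The table matches a pattern only, since the bacterial mechanism is unknown.

The fact to learn is that glucose can suppress clearing on minimal agar, concealing most dissolvers, even though it promotes clearing on dilute nutrient agar. Choose the split design. Put 2 g/l CaCO₃ in all four plates, leave two sugar-free, and give two 5 g/l glucose. Report the fraction positive on each medium and on at least one.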